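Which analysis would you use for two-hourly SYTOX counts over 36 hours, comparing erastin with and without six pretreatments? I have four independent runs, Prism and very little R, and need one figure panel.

I'd calculate the area under each death curve from 0 to 36 hours, all in Prism. Convert counts to percent dead if you have totals, or otherwise normalise to starting cell number or confluence. Average technical wells, giving one AUC per condition per run (n = 4).

Run repeated-measures one-way ANOVA, matched by run, with Dunnett's test comparing each pretreatment against erastin alone. Log-transform the AUCs if their spread grows with the mean.

For the panel, plot the seven conditions with four points each, coloured by run, plus means and adjusted P values. AUC blends earlier death with greater death, so inspect the curves first. If a delay is the main finding, plot mean time courses instead and put the AUC statistics in the legend. If a curve consistently crosses erastin alone, as can happen with dexamethasone, opposite effects cancel in the AUC. Then plot time courses and test the treatment-by-time interaction by repeated-measures two-way ANOVA, checking early and late differences separately.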